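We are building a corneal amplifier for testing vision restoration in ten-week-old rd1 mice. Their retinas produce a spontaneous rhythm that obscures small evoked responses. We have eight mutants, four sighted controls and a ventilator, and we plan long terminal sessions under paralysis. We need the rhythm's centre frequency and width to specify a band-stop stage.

Record under ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), without benzodiazepines. This choice follows from how the signal arises.

Coupled bipolar and AII amacrine cells generate the rhythm, which depends on potassium conductances and inhibition. The anaesthetic reaches that circuit, so the spectrum describes retina plus drug. NMDA blockade leaves the isolated retina's rhythm unchanged, which favours ketamine. Accordingly, ketamine/xylazine gives a 10-15 Hz peak about 5 Hz wide, matching isolated tissue in frequency even with paralysis and ventilation. Urethane, though convenient for long sessions, gives 7-8 Hz and about 1 Hz, misplacing the filter.

The cornea also picks up background activity, so model averaged five-second spectra as:

log P(f) = background(f) + A exp[−(f − μ)²/(2σ²)].

The exponential reaches one half at μ ± 1.177σ, so the full width is 2.355σ. Animals differ, so take the median μ and enlarge the median width to cover their centres.

Establish surgical anaesthesia, ventilation and a top-up schedule before paralysis, then watch heart rate. The drug evidence is sparse and lacks awake recordings, so make the stage tunable.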